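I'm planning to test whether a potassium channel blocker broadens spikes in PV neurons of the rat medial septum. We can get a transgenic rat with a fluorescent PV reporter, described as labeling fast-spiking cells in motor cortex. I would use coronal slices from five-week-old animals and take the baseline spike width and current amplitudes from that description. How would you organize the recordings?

Establish the septal baseline before adding any drug. In young G42 mice, a reporter that marks fast-spiking neocortical cells labels adapting, high-resistance cells in anterior piriform cortex, with spikes nearly three times as wide. For your rat this is a risk to check, as a similar shift would spoil both your stimulus range and your assumed baseline.

1. Keep neocortex in your septal slices, and patch about five fluorescent cells in each area with the same solutions and temperature.
2. Measure input resistance, spike width and maximum firing rate.
3. If both sets fit the description, plan with its numbers. If neither fits, troubleshoot technique, age and the line.
4. If the septum alone stands apart, use your septal values and immunostain for PV. Staining in reporter cells suggests a local variant. Its absence beside positive neighbors could mean another type, immaturity or a signal below detection.
5. Whatever the firing looks like, compare density and firing with septal PV-Cre-labeled cells before extending the drug result to all septal PV neurons.

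Book your first sessions for those ten cells.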